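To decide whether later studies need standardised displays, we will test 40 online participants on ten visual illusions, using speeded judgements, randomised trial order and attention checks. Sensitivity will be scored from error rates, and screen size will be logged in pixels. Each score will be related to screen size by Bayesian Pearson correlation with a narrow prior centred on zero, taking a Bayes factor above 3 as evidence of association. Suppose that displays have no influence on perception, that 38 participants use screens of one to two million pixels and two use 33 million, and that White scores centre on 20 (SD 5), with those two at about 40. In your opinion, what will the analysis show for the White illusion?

I first wonder what logging pixels actually captures. It records resolution, possibly distorted by software scaling, and says little about visual angle. Here it also turns screen size into nearly a binary variable, with two people supplying over 99% of its variance. Pearson's correlation will essentially compare those two with everyone else.

That would matter little if their scores were ordinary, but they sit four standard deviations high. Their separation contributes roughly 1.9 × 20² = 760 to the sum of squares, against about 37 × 25 = 925 among the rest. I therefore get a correlation near the square root of 760/1,685, or 0.67.

Could the narrow prior protect me? The likelihood treats this as a strong correlation among 40 well-behaved observations, favouring it over zero by tens of thousands. An ordinary narrow prior discounts that only partly, and attention checks do nothing about leverage.

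I expect a positive correlation of roughly 0.65 to 0.7 and a Bayes factor far above 3, probably in the hundreds or thousands, misleadingly suggesting that displays matter. Removing those two should leave a correlation near zero. I would plot the data, add a rank correlation, and vary the display within participants before requiring standardisation.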